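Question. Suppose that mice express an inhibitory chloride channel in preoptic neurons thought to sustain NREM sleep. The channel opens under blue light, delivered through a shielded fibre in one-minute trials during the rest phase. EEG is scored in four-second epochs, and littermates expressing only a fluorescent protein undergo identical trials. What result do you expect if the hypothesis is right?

Model answer. A silencing tool can mislead when its trigger reaches the measured behaviour by another route, because both effects get credited to the targeted cells. This happens with another chloride channel, GluCl. Its activator, ivermectin, can itself increase waking and reduce NREM and REM sleep at 10 mg/kg intraperitoneally. The usable window appears narrow, with 5 mg/kg working and 2.5 mg/kg ineffective.

That artefact requires ivermectin in the animal. This channel is opened by light, and the littermates already account for illumination, so no drug titration is needed. Run the trials as planned, and expect more awakenings and less NREM sleep in the channel-expressing mice.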